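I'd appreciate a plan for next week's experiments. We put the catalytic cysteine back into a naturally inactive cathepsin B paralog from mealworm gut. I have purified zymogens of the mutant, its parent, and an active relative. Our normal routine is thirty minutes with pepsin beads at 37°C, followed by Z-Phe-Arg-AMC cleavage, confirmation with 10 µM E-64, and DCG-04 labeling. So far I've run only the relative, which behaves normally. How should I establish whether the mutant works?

Let the comparison with the parent decide. Your mutant retains the paralog's other substitutions, so it could be active yet resist E-64 and fail to label. It could also digest itself during your normal activation.

1. Treat mutant and parent identically with pepsin beads at pH 4 and room temperature. Sample at 0, 1, 2, 5, 10, and 30 minutes.
2. Stop each sample with 10 µM pepstatin A, spin out the beads, and assay immediately. Start with 70 nM enzyme, 25 µM substrate, and 2 mM DTT near pH 6. Include a blank, a pepsin-only mock, and the relative.
3. At the best activation time, vary enzyme concentration and pH.
4. Check on a gel that the parent was processed and survived.

Call it rescued if initial slopes reproducibly rise with processing and concentration while parent and mock remain at background. Confirm with protein digestion in pepstatin and an independent preparation.

Evidence for resistance is thin, and your mutant may be fully sensitive. Titrate E-64 from 0.01 to 100 µM to find out, without making inhibition a condition of rescue.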